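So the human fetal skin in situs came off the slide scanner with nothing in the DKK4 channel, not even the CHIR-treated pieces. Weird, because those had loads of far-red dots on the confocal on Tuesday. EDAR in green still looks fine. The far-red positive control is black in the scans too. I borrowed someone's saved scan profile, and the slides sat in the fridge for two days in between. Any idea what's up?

My bet is the borrowed scan profile. Your far-red positive control has vanished too, while green survives, so the problem affects the whole channel. The profile may use the wrong filter or light source, such as Cy7 instead of Cy5, or an exposure set for a much brighter stain. Two days in a dark fridge shouldn't erase the signal.

First, open the raw scan at full resolution and stretch the far-red contrast, in case the display range is hiding the dots. If it's still empty, put a CHIR-treated slide back on the confocal with Tuesday's settings. That tells you in ten minutes whether to blame the scanner or the slides.

If the dots are there, make your own copy of the profile and check the actual excitation and emission bands against your dye, whatever the channel is called. Alexa 647 needs a Cy5 set, whereas Opal 690 can be dim through one. Set exposure manually on the positive control, trying roughly 100, 300 and 1,000 ms, and check it against your negative control. Focus on DAPI, clear any inherited channel focus offset, and test a small region at 40x with a short z-stack. If the control appears but DKK4 doesn't, the scanner probably lacks the sensitivity, and I'd tile the explants on the confocal. If even the control stays black, ask the facility to check the far-red light source and filter.

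If the dots have gone on the confocal too, the dye has faded or the signal has dispersed. Look outside Tuesday's fields, since confocal bleaching would be local, and check for dried or unsuitable mountant. Some, including original Vectashield, can quench Alexa 647. Remounting one slide in ProLong Gold is worth a try. Otherwise, stain spare sections and scan them as soon as the mountant has set.

Don't score any of these scans as DKK4 negative. Once the channel works, rescan treated and untreated pieces at the same fixed exposure so they're comparable.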